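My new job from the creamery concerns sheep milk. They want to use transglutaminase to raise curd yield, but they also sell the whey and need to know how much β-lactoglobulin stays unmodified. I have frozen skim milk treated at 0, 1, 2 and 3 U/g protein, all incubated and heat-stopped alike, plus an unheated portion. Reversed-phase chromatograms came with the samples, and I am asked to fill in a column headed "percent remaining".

It is tempting to divide the areas and send the sheet back. However, the casein that gets cross-linked has to go somewhere, and some probably elutes with the whey proteins. Their peaks could swell even as the monomers are used up. I do not know how large that bias is in sheep milk, so I need to separate these proteins on another principle.

I will still divide each whey area by the heated zero-dose area, as a screen. Anything above one by more than repeatability means interference, since the enzyme makes no β-lactoglobulin. A value close to one settles nothing, because overlap might be offsetting loss.

The deciding work is a non-reducing 4–20% SDS-PAGE gel of the whole set beside protein standards. If the monomer band weakens as the dose rises, I will believe that over the chromatogram. The unheated lane will show what heating alone did. Size exclusion would not help much, as casein monomers overlap the whey proteins there.

I will fill their column from calibrated densitometry, noting that surviving monomer is not necessarily natively folded.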